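When a measurement adds together parts that behave differently, steady parts dilute a change and opposing parts subtract from it.

Dilution occurs in mouse skull repair. A gene deletion may reduce new bone on the outside of a wound while missing the inner surface, where most growth happens. A scan that totals all the bone, old and new, may then detect nothing.

Subtraction occurs in hearing research. A tone drives currents in many hair cells of the inner ear, but near the place tuned to that tone, some currents rise as others fall. An electrode summing them records very little from that busy region.

**Exercise**

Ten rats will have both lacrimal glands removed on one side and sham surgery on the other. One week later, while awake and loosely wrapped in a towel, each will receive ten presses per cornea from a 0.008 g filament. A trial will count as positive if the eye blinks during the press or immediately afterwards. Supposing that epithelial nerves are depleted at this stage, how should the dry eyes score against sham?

**Solution**

Each positive trial can come from either of two phases. Blinking under pressure corresponds to the targeted bone, since it is where a loss would be expected. Blinking on release is the other contribution, and if it rises it will offset that loss, arithmetically rather than electrically. We should therefore doubt the obvious prediction of a lower score.

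How far the offset goes must be known from the rats themselves. On limited evidence, pressure blinks fall at one week, while release blinks become common enough, for unknown reasons, to lift the total above sham. Expect that the eyes may look hypersensitive.

To recover the reduced response, score the phases separately on video. Mark contact and lift-off, and classify each trial by when closure begins: pressure only, release only, both or neither. Two pressure responses and five release-only responses in ten trials give 20% pressure, 50% release-only and 70% combined. Report all three, and use the 20% as sensitivity.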